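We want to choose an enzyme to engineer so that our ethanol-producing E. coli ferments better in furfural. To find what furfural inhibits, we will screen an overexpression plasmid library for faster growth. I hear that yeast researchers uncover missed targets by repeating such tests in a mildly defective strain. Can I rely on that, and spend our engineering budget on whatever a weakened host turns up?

Screen in both your production strain and a second background, and don't let the weakened host decide alone. With one host you can lose a real target. In yeast, surplus ferredoxin counters copper in BY4741, where rescue requires the Hap1 defect, but has no visible benefit in W303.

Carrying that trick over to furfural and E. coli is a bet. Even in BY4741 the wrong defect backfires: protection vanishes without methionine sulfoxide reductases and becomes sensitization without SOD2. I would therefore choose a second strain with its antioxidant defenses intact.

Set furfural to slow each host moderately, run the library, and retest hits and prior suspects individually against empty vector in both. For suspects that never rescue, partly reduce their function in the production strain and look for sensitivity at a dose the parent barely feels. That approach reveals ferredoxin's importance in W303. Then assay the shortlisted enzymes from exposed cells, because a plasmid can also help by detoxifying furfural or supporting a neighboring step.

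Commit the budget to an enzyme that furfural demonstrably impairs and that affects tolerance in your production strain.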